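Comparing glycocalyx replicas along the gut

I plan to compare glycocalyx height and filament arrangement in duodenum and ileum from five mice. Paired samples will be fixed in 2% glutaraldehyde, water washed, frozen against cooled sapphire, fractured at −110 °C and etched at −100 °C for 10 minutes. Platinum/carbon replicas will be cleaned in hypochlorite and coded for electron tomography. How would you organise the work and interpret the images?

If clean, coded replicas misled me, I would first suspect fixation, which every sample shares. Could glutaraldehyde create columns and lateral contacts? It reacts mainly with lysines, whereas extended mucin domains are lysine-poor and shielded by sugars. It could stabilise existing contacts or tighten some, but rebuilding a dense, anchored brush into columns, differently in each region, seems unlikely.

Next I would suspect ice, which can push filaments into a false network. That is a real risk deeper in the tissue, but should be small within roughly 10 micrometres of the sapphire contact, and coarse honeycombing would reveal it.

I would go ahead, taking segments at fixed landmarks, fixing them immediately, and washing, freezing and etching each pair together. I would select well-frozen fields at matched villus positions, with microvilli fractured lengthwise, then measure height from their tips to the outer boundary, using tomography to correct for tilt. Spacing, orientation and contact frequency would be compared as five within-mouse differences. I would read consistent differences as regional differences in fixed, washed glycocalyx, remembering that metal thickens filaments and that touching does not prove native bonding.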